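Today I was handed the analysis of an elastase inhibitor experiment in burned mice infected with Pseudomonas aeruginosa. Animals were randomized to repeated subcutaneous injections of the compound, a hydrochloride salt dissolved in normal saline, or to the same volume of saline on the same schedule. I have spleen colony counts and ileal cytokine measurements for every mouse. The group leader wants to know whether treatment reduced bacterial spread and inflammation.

Could the injection fluid have hidden a benefit? That happens with solvents such as 5% DMSO/40% PEG400. PEG400 inhibits Pseudomonas at that strength, and the mixture can reduce organ counts and inflammation from a distant site, leaving less disease to treat. A matched control cannot undo that.

Here, though, the compound went in as a saline solution, and the controls received equal fluid. There is no active solvent to replace or investigate. I will compare log colony counts and cytokines between the two groups as usual, and report the differences with confidence intervals.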